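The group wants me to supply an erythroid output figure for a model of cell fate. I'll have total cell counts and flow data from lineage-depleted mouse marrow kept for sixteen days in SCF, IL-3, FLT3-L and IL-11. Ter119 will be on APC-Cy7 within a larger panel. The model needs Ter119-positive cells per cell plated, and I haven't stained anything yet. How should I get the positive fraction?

That fraction could hand the model erythroid cells that don't exist. By day sixteen, mast cells can predominate and stain dimly through nonspecific antibody binding. Leaving Ter119 out as a fluorescence-minus-one control won't reveal this. I'll also stain an identically handled tube with the whole panel, trading Ter119 for a control of the same isotype, fluorochrome and concentration. Wherever it runs higher, my threshold goes above its dim population. Once fresh marrow erythroid cells clear that threshold, I'll multiply the positive fraction by cells harvested and divide by cells plated.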